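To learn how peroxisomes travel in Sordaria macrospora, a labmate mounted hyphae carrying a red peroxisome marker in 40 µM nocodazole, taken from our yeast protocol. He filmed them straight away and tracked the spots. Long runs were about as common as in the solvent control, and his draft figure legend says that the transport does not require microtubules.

The legend is premature, because bundles may have survived. In the related Podospora anserina they withstand 175 µM, and immediate clearance takes about 350 µM. He should prepare a 33 mM stock in DMSO and mount hyphae expressing fluorescent tubulin in roughly twofold steps from 30 to 350 µM, with matched solvent controls. He should then track peroxisomes at the lowest dose that clears bundles within his imaging delay. Findings differ between labs and Sordaria may need less, so he must check the tubulin signal himself.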